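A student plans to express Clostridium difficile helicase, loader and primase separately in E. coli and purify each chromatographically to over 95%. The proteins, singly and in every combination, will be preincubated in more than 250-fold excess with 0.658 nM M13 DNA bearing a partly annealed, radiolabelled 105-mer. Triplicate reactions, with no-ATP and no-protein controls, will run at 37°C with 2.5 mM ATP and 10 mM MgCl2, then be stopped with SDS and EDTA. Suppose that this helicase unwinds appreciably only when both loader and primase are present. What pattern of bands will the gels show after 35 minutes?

If these gels misled me despite clean controls, where would the fault lie? I would first suspect an E. coli helicase carried through purification, since 95% purity at this protein excess leaves room for a contaminant at concentrations comparable to the DNA. It would pass both the no-ATP and no-protein controls. But something like UvrD or Rep should also displace the oligonucleotide in the single-protein or pairwise lanes. To mimic the result, it would need all three preparations together, which seems unlikely. A nuclease would similarly reveal itself there as smears or short fragments.

What those lanes cannot show is product that forms and then disappears. The released 105-mer could reanneal to M13, and SDS and EDTA would not prevent that. Taking a rough association rate of 10^5 to 10^6 per molar per second, subnanomolar strands reanneal with a half-time of tens of minutes to hours. That could reduce the apparent yield, but erasing the band would require reannealing to greatly outpace unwinding. Prompt gel loading, or unlabelled oligonucleotide in the stop mix, would limit losses afterwards.

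I therefore expect the native gel to show a clear, fast-migrating band of free 105-mer only with helicase, loader, primase and ATP together, with a corresponding loss from the slow M13-bound band near the top. Some substrate will probably remain at 35 minutes. Every single protein, every pair, and both controls should show essentially just the slow band, with at most a faint trace of free oligonucleotide.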